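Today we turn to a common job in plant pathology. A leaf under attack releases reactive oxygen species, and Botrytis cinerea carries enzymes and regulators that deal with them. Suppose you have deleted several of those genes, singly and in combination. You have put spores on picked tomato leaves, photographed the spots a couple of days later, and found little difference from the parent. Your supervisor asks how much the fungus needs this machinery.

So far, you know only how much it needs it on picked tomato leaves. That assay can hide most of a real defect. The ap1 mutant is a good warning: you might expect it to be normal, yet it can be weakened on most hosts while looking fine on Arabidopsis. Every host gives you a partial view.

So put all your strains, simultaneously, on attached bean, Nicotiana benthamiana and Arabidopsis alongside tomato. Do three runs, with five plants of each host and at least three inoculations per strain on each plant. First make sure the mutants germinate and grow normally without stress, and include independent transformants, which should agree.

Keep the conidia ungerminated, because six hours' head start makes them considerably more tolerant of oxidants. Use 100,000 per millilitre. Bean and tomato get 20 microlitre drops in Gamborg's B5 with 25 millimolar glucose. Arabidopsis gets B5 with 50 millimolar glucose and 0.3 percent agar. For benthamiana, lay spore-bearing water-agar plugs over 10 microlitres of the bean medium.

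Come back at 48 to 60 hours and count what fraction of sites have lesions. Take the droplet area off each infected area and divide by the parent's mean for that host and run. Now fit strain, host and their interaction, allowing for run and plant. If the interaction holds up, give an answer for each host. "Dispensable" only ever covers the assays you did.

Is the plant's burst responsible? Compare normal Arabidopsis with a line impaired in activating RBOHD. The full knockout has altered growth and hormones, so it is second best. Even the parent does slightly better without the burst, so divide mutant-over-parent on impaired plants by mutant-over-parent on normal plants. A confidence interval above one supports preferential rescue. Expect only partial recovery.

Finally, the evidence for ranking hosts is slim, and a weaker tomato burst is just a guess. Compare attached with detached leaves of one species, and pilot afresh for new cultivars or gene classes.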